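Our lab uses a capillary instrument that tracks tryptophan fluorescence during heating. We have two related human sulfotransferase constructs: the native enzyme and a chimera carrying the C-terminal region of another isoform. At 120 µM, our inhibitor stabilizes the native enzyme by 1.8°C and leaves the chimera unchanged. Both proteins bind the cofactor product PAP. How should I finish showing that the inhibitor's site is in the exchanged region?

First find out whether a detergent distinguishes your proteins just as well. Swapping a region, like deleting it, can remove hydrophobic surface that binds many molecules weakly. A shift of a degree or two can therefore disappear without any pocket being lost, even in a dye-free assay.

Load replicate capillaries of each protein with vehicle, inhibitor, PAP, or 120 µM CHAPS detergent in identical buffer and DMSO. For each melting temperature, calculate ΔTm = Tm(additive) − Tm(vehicle). Matching inhibitor and CHAPS patterns leave the site unproven, although the inhibition may still be real. Experience with this control differs among labs, and detergents push Tm down as well as up, so establish which way and how far each of your proteins moves.

Then seek saturation by surface plasmon resonance, halving the inhibitor concentration stepwise from about 200 µM, as solubility allows, with PAP as the positive control. A one-site plateau should be no higher than the immobilized protein signal multiplied by the inhibitor-to-protein molecular weight ratio. Assign the region only if binding levels off, titration calorimetry supports sensible stoichiometry, and the chimera comparison agrees.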